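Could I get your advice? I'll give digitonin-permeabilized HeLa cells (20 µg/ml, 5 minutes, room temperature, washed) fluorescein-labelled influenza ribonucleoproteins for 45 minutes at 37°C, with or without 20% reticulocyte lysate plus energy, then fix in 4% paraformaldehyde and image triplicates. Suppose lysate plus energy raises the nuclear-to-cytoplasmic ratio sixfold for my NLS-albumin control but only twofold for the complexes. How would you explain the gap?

I'd start with what the control tells you. A sixfold rise for NLS-albumin means the nuclei are import-competent and the lysate and energy mix are working. Your complexes respond too, so provided the twofold rise holds across the triplicates, they also show import stimulated by those additions.

Could the digitonin have damaged the nuclear envelopes and blunted the response? Five minutes at 20 µg/ml is mild, and the cholesterol-poor nuclear envelope is largely spared. Both cargoes also get identically treated cells, and leaky nuclei would struggle to concentrate the smaller albumin conjugate so well. That doesn't explain the gap.

The cargoes themselves are very different, though. NLS-albumin is a compact, soluble protein, usually carrying many exposed copies of a strong signal, so it is close to an ideal substrate. An influenza ribonucleoprotein is a rod of several megadaltons, roughly 10 to 15 nm wide and 30 to 100 nm long. It diffuses more slowly through the remaining cytoskeleton, needs several receptors to carry it efficiently, and takes longer to get through a pore. I'd expect less of it to be inside after 45 minutes.

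The ratio adds to that difference. Large, RNA-binding complexes tend to stay on cytoplasmic structures and at the nuclear rim, whereas free albumin washes away. That keeps the denominator high and compresses the fold change, so six versus two doesn't translate into a threefold difference in transport rate. Comparing rates would take an early time course of fluorescence in the nuclear interior.

I'd read the gap as the ordinary difference between an optimized small cargo and a bulky native one. The assay is working, and your complexes accumulate more modestly, most likely through slower entry and greater retention outside the nucleus.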